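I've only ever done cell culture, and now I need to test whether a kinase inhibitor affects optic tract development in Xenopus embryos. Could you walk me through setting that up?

I'd use the exposed brain preparation in Xenopus laevis, which gets drug directly to growing axons after early patterning is done. Arrange animal approval and a dissection lesson with a frog lab first.

1. Raise embryos in 0.1x MMR at 14 to 22°C, using temperature to time them to Nieuwkoop and Faber stage 33/34, about two days at the warm end.
2. Anesthetize in 1x MBS with 0.04% buffered MS-222 and pin in a Sylgard dish. Remove the eye and skin over one side of the brain. The exposed tract comes from the remaining eye.
3. Bathe in the same saline, with light anesthetic, at 1, 3 and 10 times your effective culture dose. Include exposed controls with matched DMSO, ideally 0.1%, and use 15 embryos per group.
4. Leave for about 18 to 24 hours at room temperature, until stage 40.
5. Fix overnight in 4% PFA, inject DiI into the remaining eye and allow one to two days for diffusion.
6. Dissect out the brain, mount exposed side up in PBS and image. Score tract length, straying, bundling and tectal entry blind, across three clutches.
7. For every well-filled tract, divide its greatest width beyond the mid-diencephalic turn (its bend toward the tectum) by its width at the turn. Many axons can stall there while the rest arrive, leaving length and entry normal. Controls should be near 1. If treated ratios are lower, check that axons end at the turn, since bundling also affects width.

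Practice until controls consistently give normal tracts, because nicking the brain mimics guidance defects. If surgery is the bottleneck, bathe intact embryos from stage 28, though a negative result could then just mean poor penetration.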